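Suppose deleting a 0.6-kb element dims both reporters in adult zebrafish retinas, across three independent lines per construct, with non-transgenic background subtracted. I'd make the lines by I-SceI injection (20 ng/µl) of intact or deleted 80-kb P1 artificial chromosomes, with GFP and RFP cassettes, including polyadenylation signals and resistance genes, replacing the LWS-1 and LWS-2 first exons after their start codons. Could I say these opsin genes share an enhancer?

If the shared-enhancer conclusion proved wrong despite clean controls, the likeliest culprit would be integration. Background subtraction cannot reveal whether the deletion lines received fewer copies, broken constructs or repressive insertion sites. Both reporters occupy the same insert, so one poor integration could dim them together. However, that misfortune would have to recur in all three deletion lines while sparing the intact ones. With no true effect, the three deletion lines would rank lowest about one time in twenty, and a large, consistent gap would be harder still to explain. The 80-kb context also offers some buffering against position effects. This risk matters mainly if the dimming is comparable to the variation among intact lines.

Further back lies construct design. Replacing exons and adding bacterial resistance genes could alter which cones or retinal regions express the reporters. Those features are present in both constructs, though, so they cannot alone explain a difference caused by the deletion. They would have to create a dependence on this particular element that the native genes lack. That is possible but unlikely with both promoters and extensive flanking sequence retained, and modest errors in spatial pattern would not overturn the comparison.

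Finally, the two signals could be coupled if RFP came from transcription running through from LWS-1, so that damaging one promoter dimmed both. The polyadenylation signal should stop most such transcripts, and any that escaped would translate a downstream RFP poorly. This is an unlikely source of substantial red fluorescence.

Yes, the result would support a shared enhancer: the 0.6-kb element is needed in cis for full expression from both LWS-1 and LWS-2 promoters in adult retina, as assayed in these transgenes. Showing that it is sufficient, or measuring its contribution at the native locus, would be separate claims requiring further experiments.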